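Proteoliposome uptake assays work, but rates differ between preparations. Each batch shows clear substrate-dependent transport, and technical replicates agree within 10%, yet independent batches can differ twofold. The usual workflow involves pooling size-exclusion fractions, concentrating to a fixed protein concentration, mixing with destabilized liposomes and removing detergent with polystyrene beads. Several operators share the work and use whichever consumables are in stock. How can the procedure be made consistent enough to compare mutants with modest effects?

The likeliest culprit is variable detergent carryover from concentration. Fixing the protein concentration doesn't fix the detergent concentration, which depends on its starting level, the fold concentration and whichever device was in stock. Micelle mass and cutoff don't predict this: dilute DDM can pass through 50 kDa polyethersulfone (PES) yet build up severalfold on 50 kDa regenerated cellulose or 30 kDa PES. Specify one product, membrane and cutoff, pool the same narrow peak window, and concentrate as little as possible. For DDM, try 50 kDa PES if it retains your protein. Protein-bound detergent stays regardless, and lipids or fouling may increase retention, so measure detergent in the concentrate, using a sugar assay for maltosides, and top every sample up to the same level.

Next comes detergent removal. Use one lot of washed beads, weighed consistently, with a fixed schedule, such as four additions of 40 mg wet beads per mL, including one overnight. Liposomes also vary, so aliquot one large lipid batch, extrude identically and set destabilization by a turbidity titration at 540 nm.

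To locate the variation, split one purification between two concentrator types, then have two operators reconstitute each in duplicate, without topping up. Differences that follow the concentrator implicate carryover, while those that follow the operator point to handling.

Normalize initial rates to incorporated protein, measured by gel densitometry after flotation, because pelleting also collects aggregates. If scatter remains, check orientation by protease accessibility and leakiness by dye retention.

Most importantly, purify and reconstitute wild type alongside every mutant set and compare ratios within each day. Use at least three independent preparations, more for effects near 20%, and treat those as your replicates.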